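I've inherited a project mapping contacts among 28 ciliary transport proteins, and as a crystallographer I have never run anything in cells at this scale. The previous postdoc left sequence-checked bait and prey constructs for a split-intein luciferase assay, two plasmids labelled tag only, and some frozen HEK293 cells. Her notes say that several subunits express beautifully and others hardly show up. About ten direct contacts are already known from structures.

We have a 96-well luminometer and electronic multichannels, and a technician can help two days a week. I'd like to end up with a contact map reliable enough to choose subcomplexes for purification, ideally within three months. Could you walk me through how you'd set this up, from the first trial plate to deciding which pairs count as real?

I'd spend three weeks piloting, five screening the whole matrix, and four retesting and trying purifications. With both orientations and self-pairs, there are 784 combinations, or about eleven plates per replicate with controls.

Have the technician thaw the cells, test for mycoplasma and passage them twice. Meanwhile, confirm that the tag-only plasmids are the two unfused reporter halves. For the first plate, run your ten known contacts and ten unlikely pairs in both orientations, in duplicate, with tag-only and untransfected controls. Seed about 15,000 cells per well in white plates, transfect the next day with 25 ng of each construct plus carrier to 100 ng, and read 24 to 48 hours later. Recovering three to five known contacts with quiet negatives is respectable. If background is high, reduce the DNA, since splicing is irreversible and chance encounters accumulate. If recovery is poor, try tagging the other terminus where the design permits.

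Blot the constructs before scaling up. Poor expressers often lack a folding partner, so try co-expressing an untagged known neighbour or using individual domains. Treat their negatives as unknowns.

Run three independent transfections of the matrix, including every construct against the opposite tag-only plasmid to estimate its expression. Include 60 to 80 presumed negative pairs in each run, spanning weak to strong expressers. Since your proteins work together, clone a few unrelated partners for these during the pilot. Put the same few positives and negatives on every plate, vary positions between runs, and read each plate at a fixed time after adding substrate. Arraying diluted DNA beforehand saves hours and mistakes.

Raw signal favours abundant subunits, but background can rise less than proportionally with expression, so simple division can bury well-expressed binders. Instead, using only the negatives, fit a line of log signal against log(B × P), where B and P are the bait's and prey's tag-only signals. Score each pair by its height above that line, and check that a few negatives left out of the fit score near zero across the range. Compare scores with both the bait's and the prey's median to spot sticky proteins. Choose a cutoff that passes only 1 to 2 percent of the negatives, and require hits to clear it in at least two runs. Both orientations scoring is strongest, but one is acceptable, and a low score doesn't exclude a contact.

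Endogenous subunits can bridge pairs in HEK293 cells, so a hit needn't be direct. Prioritize connected clusters with confident AlphaFold interfaces, then test the best five to ten by small-scale co-expression, pull-down and gel filtration. That is also your fallback if the pilot fails.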